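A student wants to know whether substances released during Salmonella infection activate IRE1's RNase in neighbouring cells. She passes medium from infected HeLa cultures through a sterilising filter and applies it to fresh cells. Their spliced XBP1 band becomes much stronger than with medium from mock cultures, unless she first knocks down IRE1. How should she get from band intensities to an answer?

Each spliced molecule records two events: cleavage by IRE1 and ligation by RTCB. Missing product is therefore ambiguous in infected cells, where RTCB can fall while IRE1 still signals. Her recipients are uninfected and accumulate product, so both steps work and the ordinary calculation applies.

Splicing converts unspliced transcript, U, into spliced transcript, S, making the converted fraction S ÷ (S + U). A reproducible, IRE1-dependent increase over mock medium establishes RNase activity. Results in infection models vary between labs, so she should check independent batches of medium.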